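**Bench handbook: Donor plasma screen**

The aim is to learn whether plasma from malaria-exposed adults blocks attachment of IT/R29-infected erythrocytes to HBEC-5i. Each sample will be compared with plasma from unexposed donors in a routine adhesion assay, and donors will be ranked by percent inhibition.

1. **Establish binding first.** This rosetting line sits near background in one-hour trophozoite assays, leaving little to inhibit.
2. **Coculture unpurified rings overnight, then wash by gravity,** with the slide inverted in warm, bicarbonate-free RPMI for 30 minutes. Expect roughly eightfold more binding.
3. **Compare both starts before spending plasma,** because outcomes vary from lab to lab. Match medium and wash, avoid agitation, and include binding and nonbinding controls.
4. **Choose from that comparison,** since percentages need a solid baseline. If rings clearly bind better, screen the plasma overnight.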